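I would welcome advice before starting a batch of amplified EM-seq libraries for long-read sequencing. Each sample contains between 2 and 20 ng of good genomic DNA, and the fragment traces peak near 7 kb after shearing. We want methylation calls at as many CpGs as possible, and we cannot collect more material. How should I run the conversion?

Standard denaturation uses 20% formamide at 85 °C, which costs library yield, probably because heat breaks long strands that PCR then cannot recover. Use more formamide and less heat. Elute the protected DNA in 6.6 µL, add 13.4 µL formamide (about 67%), hold at 80 °C for 10 minutes, and chill at once. Proceed directly to the 100 µL deamination, as APOBEC tolerates the carryover. Evidence for better complexity is limited, so compare duplicates under both conditions at matched depth using expendable DNA, and verify conversion with an unmethylated spike-in.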